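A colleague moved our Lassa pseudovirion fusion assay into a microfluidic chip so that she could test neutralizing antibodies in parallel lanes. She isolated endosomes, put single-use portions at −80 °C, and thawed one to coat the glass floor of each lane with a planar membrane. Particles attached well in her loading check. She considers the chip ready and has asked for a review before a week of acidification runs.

Good attachment does not show that this chip is ready. Whether on a coverslip or in a channel, previously frozen endosomes can assemble into defective membranes that bind virus but cannot fuse with it, which would resemble neutralization. She should inspect an antibody-free lane for smoothness, acidify it, and count fused over docked particles. If it fails, she needs a new isolation. That batch belongs at 4 °C, where it should serve for up to two weeks with about a quarter less fusion by the end. Every chip needs its own antibody-free lane.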